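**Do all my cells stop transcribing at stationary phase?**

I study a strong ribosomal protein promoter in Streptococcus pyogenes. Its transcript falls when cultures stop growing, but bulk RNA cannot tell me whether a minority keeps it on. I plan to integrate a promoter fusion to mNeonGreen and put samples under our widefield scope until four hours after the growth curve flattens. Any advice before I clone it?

**Best answer:** Add the S. pyogenes ssrA degradation tag, swapping its final three residues for LDD. Without a tag, leftover protein will keep silent cells bright. People usually reach for ASV, but at single copy in this species you will hardly see the cells. LDD gets labeled non-degradable, yet here it costs little brightness and clears about half the signal within three hours of halting translation.

Put untagged and promoterless controls at the same locus. Grow everything in RPMI-based defined medium, try 100× and 300 ms, and make sure growing cells stand well above the promoterless strain.

Those expectations come from one strain and promoter, so calibrate yours. Give susceptible, exponentially growing cells 100 µg/mL spectinomycin or water. With background removed, k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k.

Then image during growth, at arrest and every hour, looking for gradual dimming. Degradation may change in stationary phase, so block translation again at arrest. Your minority is plausibly still expressing only if untreated samples contain brighter cells than blocked ones.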